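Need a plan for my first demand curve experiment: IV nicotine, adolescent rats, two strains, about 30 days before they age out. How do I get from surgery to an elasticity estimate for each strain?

I'd run both strains together, escalating the ratio daily. Start with about 20 per strain, plus saline controls for each. Implant jugular catheters around postnatal day 28, leaving slack for growth, allow four recovery days, and flush daily with heparinized saline.

Use overnight sessions with cued infusions of 0.03 mg/kg (free base, pH 7.4), adjusting for weight daily. Give seven days at FR1 and three at FR2, then run FR3, 6, 9, 15, 30, 60 and onward until infusions reach zero. That leaves about a week spare. Check patency with propofol before and after.

Advance rats whose three-day mean infusions exceed their strain's upper 95% saline confidence limit, even without 2:1 lever preference, which may emerge only as price rises. Count those reaching 2:1 within a preset escalation window as late acquirers.

Fit each acquirer's mg/kg intake against ratio with the exponentiated demand equation (beezdemand in R), keeping zeros and sharing k. Compare log alpha, your elasticity index, and Q0 between strains, with and without late acquirers.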